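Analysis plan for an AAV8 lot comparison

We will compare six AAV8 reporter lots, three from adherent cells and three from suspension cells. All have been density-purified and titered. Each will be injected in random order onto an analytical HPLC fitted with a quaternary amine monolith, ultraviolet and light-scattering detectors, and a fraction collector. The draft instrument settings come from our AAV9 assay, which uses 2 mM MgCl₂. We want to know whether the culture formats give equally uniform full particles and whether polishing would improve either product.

The magnesium concentration was inherited from another serotype, and it could decide the outcome. AAV8 capsids with an exposed VP1-unique region (VP1u) form their own late peak at 10 mM MgCl₂ but mostly join the main peak when magnesium is absent. Performance at 2 mM is unknown. Because neither density nor mass distinguishes these particles, poor resolution could make different lots look identical.

We will therefore use 10 mM MgCl₂ in both mobile phases. Each will also contain 20 mM Tris-HCl at pH 9.0, 1% sucrose, and 0.001% poloxamer 188, with 1 M NaCl in phase B only. Samples will be diluted in phase A lacking magnesium to favor binding. Equilibration and washing will use complete A, followed by a linear ramp to approximately 250 mM NaCl and a strip.

Before fixing these conditions, we will check resolution on this column at 2, 5, and 10 mM MgCl₂. Samples will be diluted shortly before injection and fractions neutralized on collection, since days in alkaline buffer would delay normal capsids too.

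Empty, main, and late windows will be assigned by elution order. Absorbance ratios will be supporting information only, as the late window can contain empties. Late material will be kept out of the main pool, and its share of recovered genomes, f, will be the primary outcome for each lot.

To confirm identity, reinjected fractions must elute at their original conductivity. Intact particles will be tested with a VP1u antibody against a positive control held at 60°C for 15 minutes. We will not infer deamidation from retention.

Genome-matched dose series will give r, the potency of late relative to main material. The predicted benefit of polishing is 1/[1 − f(1 − r)], assuming activities add. For example, f = 0.10 would cap it near 1.1-fold. Because reduced potency is weakly supported and its cause is unsettled, we will report r with its confidence interval.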